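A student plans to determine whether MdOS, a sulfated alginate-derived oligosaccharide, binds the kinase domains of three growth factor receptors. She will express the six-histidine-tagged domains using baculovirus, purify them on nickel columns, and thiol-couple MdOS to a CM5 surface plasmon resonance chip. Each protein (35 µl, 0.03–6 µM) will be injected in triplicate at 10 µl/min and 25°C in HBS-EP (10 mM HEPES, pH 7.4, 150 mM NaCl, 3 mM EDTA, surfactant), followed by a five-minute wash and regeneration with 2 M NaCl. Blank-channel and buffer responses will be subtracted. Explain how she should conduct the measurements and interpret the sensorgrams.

Because MdOS is a polyanion, one might ask whether the histidine tag could bind it. That would require the tag to be positively charged or bridged by metal ions. Histidine side chains have a pKa of roughly 6 to 6.5, so at pH 7.4 all six together carry less than one positive charge on average. The 150 mM NaCl screens such a weak attraction, and 3 mM EDTA chelates residual nickel. The tag is therefore not a credible source of appreciable binding in this buffer.

She should establish a stable baseline, exchange each protein into HBS-EP, and run the triplicate concentration series with buffer injections interspersed. Each injection gives 210 seconds of association, followed by 300 seconds of dissociation. Regeneration with 2 M NaCl should restore the baseline, and replicate curves should overlay. Subtracting the blank channel and buffer responses removes bulk refractive index changes, binding to the chip matrix and drift.

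Where a 1:1 model fits, she can fit all concentrations together and calculate KD as the dissociation rate constant divided by the association rate constant. If the curves reach plateaus, she can also fit plateau response against concentration.

A reproducible, concentration-dependent response that rises during injection and decays during washing means that the kinase domain binds MdOS, with a lower KD indicating tighter binding. A flat corrected trace means no detectable binding up to 6 µM.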